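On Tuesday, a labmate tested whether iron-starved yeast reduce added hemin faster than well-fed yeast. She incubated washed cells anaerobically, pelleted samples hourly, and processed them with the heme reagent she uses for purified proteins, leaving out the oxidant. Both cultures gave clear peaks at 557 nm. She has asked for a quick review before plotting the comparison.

Adding the routine 40% pyridine reagent to pellets is convenient, but it generates extra ferrous signal, probably through lysis. Her peaks may therefore partly reflect extraction.

She should repeat anaerobically, exposing cells to only 10% pyridine in 0.2 M NaOH for 1–2 minutes. She should then centrifuge promptly and bring the separated supernatant to 20% pyridine. Lower pyridine steadies the signal even with hydroxide present. Evidence for the exact concentration is limited, so she should check that four scans over 15 minutes agree for each culture.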